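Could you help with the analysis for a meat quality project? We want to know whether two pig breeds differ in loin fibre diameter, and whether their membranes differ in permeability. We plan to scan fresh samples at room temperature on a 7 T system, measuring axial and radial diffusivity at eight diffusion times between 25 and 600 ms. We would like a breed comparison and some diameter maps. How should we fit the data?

Estimate the free diffusivity, D0, from your own samples, and test whether the breed ranking survives changing it. The usual shortcut with the random permeable barrier model equates D0 with axial diffusivity (AD). If that is too high, the other parameters compensate, giving smaller diameters and greater permeability. If it is too low, the errors reverse. Getting sizes typical of pork is no check, because arbitrary plausible parameters also give realistic sizes.

1. Average radial diffusivity over each sample. Fit it by least squares, leaving D0, the membrane time scale τ and the density parameter ζ free. Diameter is 2√(D0·τ)/ζ.

2. Divide each D0 by AD averaged over times beyond 50 ms. Average these ratios across samples, and do likewise for τ, whose individual estimates scatter widely. A ratio near 0.9 and a τ window of 350–750 ms are workable in healthy human legs on one 3 T scanner. Neither is established for excised pork, so try recalibrating if your averages disagree.

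3. For maps, match each voxel to a dictionary of model curves, with D0 fixed at your ratio times AD. This is less noisy than free fitting, though it hasn't been shown to be more accurate than using AD itself.

4. Restrict τ in that dictionary to the window you have checked, since fixing D0 alone pushes it toward its ceiling. The maps will be smoother, but most of any diameter bias will remain.

5. Refit the sample averages with D0 at AD, at your ratio and below it. A common error keeps the order while squeezing or stretching the gap, but the breeds may not have a common error, so compare with step 1 too.

Drop the membrane question from this analysis. Permeability, √(D0/(4τ)), is unreliable with τ free and largely restates D0 with τ restricted. Name a breed as having thicker fibres only if it does in every fit, giving the gap at each D0. Otherwise, report that the scans don't settle it.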